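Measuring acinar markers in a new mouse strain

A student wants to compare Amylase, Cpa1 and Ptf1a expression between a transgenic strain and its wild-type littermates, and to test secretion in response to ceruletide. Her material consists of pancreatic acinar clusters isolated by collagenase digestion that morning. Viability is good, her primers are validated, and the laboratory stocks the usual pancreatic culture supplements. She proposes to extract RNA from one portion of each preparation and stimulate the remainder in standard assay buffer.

Her plan is sound. Extra preparation is needed when acinar cells have been expanded into duct-like organoids and have lost their enzyme program. Such cultures receive dexamethasone and picropodophyllin for days 0–4, then four days without them, because prolonged exposure limits the recovery of Amylase and Cpa1. These clusters left the pancreas only hours ago and still have their acinar identity, so there is nothing to restore. Dexamethasone could even distort the comparison, since it reduces Ptf1a in fresh acini.

She should lyse the RNA portion promptly, because pancreatic material is rich in ribonucleases, and check RNA integrity. For each gene, she subtracts the reference Ct from the target Ct to obtain ΔCt. Relative expression is then 2^(wild-type ΔCt − transgenic ΔCt).

The remaining clusters should rest briefly in buffer before receiving ceruletide or vehicle. She then measures amylase in the supernatant and the cells, and reports release as a percentage of the total. Both genotypes should be processed side by side, with each mouse counted as one biological replicate.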